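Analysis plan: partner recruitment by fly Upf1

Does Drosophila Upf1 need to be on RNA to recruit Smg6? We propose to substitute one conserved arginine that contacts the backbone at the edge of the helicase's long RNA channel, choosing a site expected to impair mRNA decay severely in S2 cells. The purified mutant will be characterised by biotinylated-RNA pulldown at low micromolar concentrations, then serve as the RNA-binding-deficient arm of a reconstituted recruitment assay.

The design removes just one peripheral contact from a channel that has many. The human UPF1 helicase domain with a comparable change, R843C, can still come down nearly as well as wild type at micromolar concentrations, presumably held by the rest of the channel. That mutation also has a strong effect in cells, so defective decay will not certify our mutant as a non-binder. If it still binds, normal Smg6 recruitment could be misread as independence from RNA.

Our working forecast is a band near wild type, though full-length fly protein might depart from the human domain. Laboratories have also reached differing results with the human mutant, so we will qualify ours before interpreting recruitment.

1. We will pull down wild type and mutant in parallel, using the RNA, salt, nucleotide and protein concentrations of the recruitment assay. This comparison determines whether the mutant is usable.
2. Each protein will also be incubated with beads lacking RNA and washed identically.
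3. We will quantify bands within the detector's linear range and divide eluate by input, correcting for the fractions loaded. Wild type must clearly exceed its background.
4. Mutant recovery near wild type will be recorded as largely retained binding under these conditions. Reduced recovery that remains above background will also disqualify it as a non-binder.
5. Before describing affinity, we will measure Kd by gel-shift titration. Bands at a single concentration far above Kd can look alike across a tenfold difference.
6. If the mutant fails to qualify, we will try combining channel substitutions, check that each new protein is folded, and repeat steps 1 to 4. Meanwhile, we will compare recruitment by wild type with and without RNA.

Only a construct whose recovery falls to that of RNA-free beads will enter the recruitment assay as the non-binding arm.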